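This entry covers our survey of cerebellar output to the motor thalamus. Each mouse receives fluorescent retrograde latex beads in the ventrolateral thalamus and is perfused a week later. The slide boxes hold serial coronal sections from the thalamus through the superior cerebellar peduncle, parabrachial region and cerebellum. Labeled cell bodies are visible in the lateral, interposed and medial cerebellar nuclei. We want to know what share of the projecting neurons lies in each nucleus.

1. Verify that the bead deposit lies within the ventrolateral thalamus. This matters most because the deposit defines which projection you are counting. Draw it and the pipette track on atlas plates, and set aside misplaced injections before looking at the counts.

2. Accept labeled cerebellar somata as the cells of origin. Origin is in doubt when AAV1-Cre is injected into the cerebellar nuclei, because virus can infect parabrachial neurons, probably by way of the peduncle, and their targets then pass for cerebellar ones. In this survey, the tracer goes into the thalamus and each source cell is seen where it sits. A parabrachial neuron cannot add to a count made inside the cerebellum, so no parabrachial screening or exclusion is needed.

3. Outline the three nuclei on the counterstain with the bead channel hidden. This keeps the labeling from influencing where you draw the borders.

4. Sample every third section from a random start, covering the full length of each nucleus. Projection neurons are unevenly distributed, so choosing the best-looking sections would bias the answer.

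5. Count a neuron when its cytoplasm contains beads and its nucleus first comes into focus within the counting depth. This rule avoids scoring debris and favoring large cells. Keep the two sides separate, and expect most labeling opposite the injection.

6. Divide the count in each nucleus by the total for all three on that side. Do this for each mouse before averaging, since the animal is the unit of replication and uptake varies between injections.

7. Report the shares beside the deposit drawings, because the projection is topographic and placement affects the proportions. This pathway is well established, and the counts can be presented as cerebellar input to the injected territory without further tracing.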